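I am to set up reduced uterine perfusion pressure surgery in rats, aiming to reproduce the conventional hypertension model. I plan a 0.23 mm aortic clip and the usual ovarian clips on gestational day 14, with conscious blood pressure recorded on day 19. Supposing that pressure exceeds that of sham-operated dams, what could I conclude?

Five days pass unobserved, and a body given time to adjust can make a harsh insult look gentle. That misleads anyone who infers the starting insult from the final state. This clip cuts aortic flow by about 85% on placement, and the milder tissue deficits seen later probably reflect compensation. If I needed an immediate 40% cut, I would have to calibrate from about 0.43 mm.

But my target is the conventional procedure itself, severity included, and a wider clip might not give the same hypertension. I could conclude that we had reproduced the model's pressure rise. I will keep 0.23 mm, record hindlimb function and fetal survival as usual, and report the restriction as severe.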